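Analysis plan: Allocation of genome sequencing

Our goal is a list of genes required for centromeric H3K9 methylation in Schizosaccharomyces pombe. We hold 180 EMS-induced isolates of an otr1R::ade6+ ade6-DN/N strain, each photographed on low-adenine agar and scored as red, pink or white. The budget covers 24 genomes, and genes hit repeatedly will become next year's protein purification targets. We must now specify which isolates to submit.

Complete heterochromatin loss has an allele-dependent color: clr4∆ looks almost white with ade6-m210, yet clearly pink with our ade6-DN/N. We will therefore replate the isolates alongside their parent and an ade6-DN/N clr4∆ strain, then sequence 24 pinks matching that mutant. Submitting the whitest could fill our target list with chaperones, transcription machinery or genes affecting pigment production, because paler does not mean less heterochromatin. Since laboratories have reported mixed results, we will first check the sorting by H3K9me2 ChIP on several pink and white isolates.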